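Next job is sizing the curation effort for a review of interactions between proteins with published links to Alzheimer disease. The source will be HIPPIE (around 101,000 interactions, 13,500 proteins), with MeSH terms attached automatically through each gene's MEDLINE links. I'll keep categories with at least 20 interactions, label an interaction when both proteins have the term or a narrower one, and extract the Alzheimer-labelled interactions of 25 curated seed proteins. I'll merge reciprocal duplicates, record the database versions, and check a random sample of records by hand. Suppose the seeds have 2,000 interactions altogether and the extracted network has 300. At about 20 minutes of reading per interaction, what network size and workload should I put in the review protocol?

The workload follows from the number of interactions that will actually be read. The seeds have 2,000 interactions, but only 300, or 15%, have the Alzheimer label on both partners. At 20 minutes each, those take 6,000 minutes, or 100 hours. Reading all 2,000 would take about 667 hours.

One concern is that requiring the label on both partners discards real disease proteins that the literature has not yet connected to Alzheimer disease. That would matter for a search for new candidates. This review, however, covers proteins with published links, so the filter closely matches its inclusion criterion, and an unlinked partner is out of scope. The relevant losses are only proteins whose papers are missing from the gene links or not yet indexed. Adding 10% to the workload would require 30 such interactions. Some are plausible, but a heavily indexed disease is unlikely to have enough to change the scale of the job.

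Automatic labelling can also err the other way, since a gene may inherit the term from a large survey paper that says little about it. Such records still have to be screened, so they could reduce the number finally included without increasing the reading. The planned hand check will indicate how common they are. The minimum of 20 interactions per category has no effect, as the Alzheimer category is far above it.

The protocol should specify a network of 300 unique interactions involving the 25 seeds, taking that count as the one after duplicates are merged, and about 100 hours of reading for one reviewer. That is roughly two and a half to three working weeks, with the sample check and write-up budgeted separately. The scope should be described as seed interactions in which both partners have Alzheimer-indexed literature in the recorded database versions.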